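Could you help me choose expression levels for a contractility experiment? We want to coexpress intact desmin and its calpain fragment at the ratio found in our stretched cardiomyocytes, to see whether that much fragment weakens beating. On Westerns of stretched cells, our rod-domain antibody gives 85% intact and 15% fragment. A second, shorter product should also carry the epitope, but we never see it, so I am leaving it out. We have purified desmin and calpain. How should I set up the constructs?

Building to 85:15 could give you the wrong fragment dose and omit a real product. Those numbers are shares of antibody signal, and forms with the same epitope can differ greatly in signal per molecule. The evidence is qualitative and comes from a single other protein, so find out how desmin behaves before cloning.

1. Digest purified desmin with 0.01, 0.1, 1 and 10 U/ml calpain, and keep the digests in which each intermediate accumulates. If you also digest lysate, titrate separately, since it may need roughly tenfold more enzyme.

2. Run every digest for both Coomassie staining and blotting, ideally adding antibodies against both ends. This comparison matters most. If the shorter product stains clearly but hardly blots, your antibody could have been missing it in cells.

3. Identify the bands by mass spectrometry, comparing their coverage with intact desmin. Do not set construct boundaries from apparent size. Confirm each cut by deleting about six surrounding residues.

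4. Using dilutions in both linear ranges, calculate n = C/M from stain intensity and sequence-calculated mass. Then calculate r = W/n from the blot intensity at the same load. These factors are approximate because dye binding varies with composition.

5. Spike digest into already denatured cardiomyocyte lysate. Check that the factors hold, and find each product's detection limit. Omit the shorter product only if you would have seen a meaningful amount of it. A good signal from the larger fragment cannot settle that. If detection is poor, switch antibodies or use targeted mass spectrometry of gel slices.

6. Convert your stretched-cell intensities with percentage = 100 × (I/r)/Σ(I/r), after checking that this recovers the stain-based composition of a separate digest. The result covers only the forms tracked. If the factors agree within error, uncorrected shares will do.

7. Titrate your constructs to that composition, counting endogenous desmin and applying the same factors, and then measure beating.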